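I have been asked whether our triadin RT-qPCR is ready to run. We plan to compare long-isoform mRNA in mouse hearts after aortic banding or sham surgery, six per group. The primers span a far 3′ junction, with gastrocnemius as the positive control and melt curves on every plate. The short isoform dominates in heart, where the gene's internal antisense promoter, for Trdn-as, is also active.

What makes me pause is that the assay earns its credentials in one tissue and does its work in another. A marker is exclusive only among the things it was checked against, and any newcomer that shares it gets counted too. Neurofilament-M is like this in early chick retina. It traditionally identifies ganglion cells, but other neuronal precursors briefly make it and swell the count.

What else in heart carries my junction? The Trdn-as promoter is known to drive a sense RNA as well, which joins an unannotated first exon to the remaining 3′ exons. Its amplicon would melt exactly like the one I want, and a muscle control wouldn't expose it. The excess hasn't been quantified, but it could be most of the sham signal, making a real induction look trivial.

So the plan needs a forward primer upstream of that promoter. I'll order a pair spanning the splice from shared sequence around exon 8 into skeletal-specific exons 9–10, leaving out the cardiac-specific end. I'll run both assays, each calibrated to gastrocnemius, and a much higher distal value would point to internal initiation. For the comparison itself I'll use the upstream pair, noting that it can also detect the intermediate isoform TRISK51.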